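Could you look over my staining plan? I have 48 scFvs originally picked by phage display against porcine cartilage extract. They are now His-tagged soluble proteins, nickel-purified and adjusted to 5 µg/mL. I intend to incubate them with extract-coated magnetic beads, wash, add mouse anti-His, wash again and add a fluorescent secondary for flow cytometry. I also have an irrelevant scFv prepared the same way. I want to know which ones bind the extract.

A hasty answer would treat this as a crude phage screen and drop your first wash, which could cost you real binders. Free tagged scFv would compete for the anti-His and dim the beads.

Omitting that wash can help with untitred phage supernatants detected through pVIII. There, high producers leave more nonspecifically stuck particles, and free phage probably curb their staining by absorbing excess antibody. Your samples are purified proteins at one concentration, so you have neither phage particles nor unequal yields to contend with.

Go ahead with your plan. Verify the coating with an antibody against a known cartilage protein. Incubate equal amounts of beads with each scFv, wash, stain with anti-His, wash, add the secondary, and rinse before reading. Include beads without scFv to reveal background from the detection reagents.

Compare each geometric mean fluorescence with replicate wells of your irrelevant scFv. Confirm those clearly above the control on cartilage sections, remembering that an abundant antigen can make a modest binder look bright.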